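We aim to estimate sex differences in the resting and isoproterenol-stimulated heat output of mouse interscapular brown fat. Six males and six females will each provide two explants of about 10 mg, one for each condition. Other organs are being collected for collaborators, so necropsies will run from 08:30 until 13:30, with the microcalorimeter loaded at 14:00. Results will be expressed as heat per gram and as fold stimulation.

Keep every explant at 37 °C from excision until loading, in high-glucose DMEM with HEPES, stabilized glutamine and 1% bovine serum albumin, for no longer than six hours. Resting output should then remain near its fresh level. Icing the tissue, even in BIOPS, can roughly halve that output despite rewarming. Stimulated heat is spared, so the loss would masquerade as an especially good drug response.

Alternate males and females at necropsy. Weigh each piece and add assay DMEM equal in µL to 200 minus its mass in mg. Add isoproterenol or vehicle, seal, and disregard about the first 45 minutes. Use a single window preceding any plateau, deduct the medium-only signal and normalize to mass.

Compare the sexes on absolute resting and stimulated values first. Interpret each mouse's fold stimulation only alongside those values.

Verify the hold locally, as the supporting data are few. Take comparable tissue from extra mice of one sex at 08:30 and just before 14:00, and record it without agonist. Report held divided by fresh heat per gram, using the lower confidence limit to state how much loss remains plausible.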